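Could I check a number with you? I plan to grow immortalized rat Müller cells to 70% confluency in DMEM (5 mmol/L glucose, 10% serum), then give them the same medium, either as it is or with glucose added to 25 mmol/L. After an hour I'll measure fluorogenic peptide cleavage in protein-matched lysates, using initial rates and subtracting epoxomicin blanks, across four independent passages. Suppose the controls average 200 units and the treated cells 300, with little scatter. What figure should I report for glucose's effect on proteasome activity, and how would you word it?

The arithmetic gives me 300/200 = 1.5, so I want to know whether anything besides the intended treatment could supply those extra 100 units.

Glucose is also an osmolyte, and adding 20 mmol/L raises the medium's osmolarity by roughly 6%. That could shrink the cells by a few percent initially, but they regulate their volume and take up glucose. Strong hypertonic responses generally involve increases several times larger. For this small shift to explain a 50% rise that survives lysis and dilution into a common buffer, the cells would have to be unusually sensitive. I think that is unlikely, although a 20 mmol/L mannitol arm would be needed to claim explicitly that the effect is independent of osmolarity.

The medium change also does more than deliver glucose. It supplies fresh serum and amino acids and briefly disturbs temperature and pH, any of which can affect proteolysis. Both groups get the same change, however, and the water in a concentrated glucose stock dilutes the medium by only a percent or two.

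In the assay, the peptide can be cut by other proteases, but epoxomicin is highly selective, so your blanks remove that contribution along with background fluorescence. Lysis buffer and plate surfaces can alter proteasome activity, but they are shared, and matched protein keeps their effects comparable.

I would report a 1.5-fold activity, or a 50% increase, with a confidence interval from the four paired passage ratios. My wording would be: "Raising medium glucose from 5 to 25 mmol/L for 1 h increased epoxomicin-sensitive proteasome peptidase activity in Müller cell lysates by 50% (from 200 to 300 units at equal protein; n = 4 independent passages)." Name the substrate too, since it defines which catalytic activity you measured.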